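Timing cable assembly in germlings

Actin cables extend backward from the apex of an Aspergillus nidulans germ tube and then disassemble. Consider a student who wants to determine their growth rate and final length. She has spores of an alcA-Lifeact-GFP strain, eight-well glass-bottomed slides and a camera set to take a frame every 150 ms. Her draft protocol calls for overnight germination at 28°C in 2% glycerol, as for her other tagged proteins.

She should replace the glycerol in her minimal medium with 2% threonine and 0.01% glucose, both for germination and for filming. An inducer tempered by a trace of repressor drives alcA more weakly than glycerol does. This matters because Lifeact stabilizes the filaments it labels. Although glycerol serves well for GFP-tropomyosin, with Lifeact it roughly triples cable length and reduces growth speed about sixfold. In the mixture, cables are fainter but traceable, and their behavior is much closer to normal. She can then divide each cable's gain in length by the time taken.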